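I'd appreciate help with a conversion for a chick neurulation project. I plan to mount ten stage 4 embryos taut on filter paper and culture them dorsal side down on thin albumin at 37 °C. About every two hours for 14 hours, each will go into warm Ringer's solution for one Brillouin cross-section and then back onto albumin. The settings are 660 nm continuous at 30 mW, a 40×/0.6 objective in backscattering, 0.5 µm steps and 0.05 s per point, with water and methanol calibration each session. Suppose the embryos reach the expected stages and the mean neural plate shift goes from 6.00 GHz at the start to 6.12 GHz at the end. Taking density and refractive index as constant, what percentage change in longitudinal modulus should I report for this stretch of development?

Let's write down the relation first. In backscattering, the longitudinal modulus is M = ρλ²ν²/(4n²), so with density and index fixed we only need the square of the shift ratio. The relation comes from uniform liquids and solids, and it needs a material that carries sound, lets light through and is unchanged by being measured. Does a neural plate qualify? It is thin, translucent and mostly water, and the acoustic wavelength we probe is roughly 0.25 µm, much smaller than a cell. We can therefore treat it as locally continuous and average over the plate.

Unlike a calibration liquid, though, an embryo is alive, so could the light or the culture change it? Water absorbs roughly 0.004 per centimetre at 660 nm, and this tissue has little pigment. At 30 mW we would expect focal heating well below a degree, with each point lit for only 50 ms. A watery sample shifts by roughly 0.007 GHz per degree near 37 °C, so we would need more than 15 degrees to mimic our 0.12 GHz. Neither the laser nor modest variation in warm Ringer's comes close, and an offset shared by all time points largely cancels.

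Injury or tension from the filter paper is harder to calculate. However, the taut membrane provides the support an early embryo normally needs, and this gigahertz modulus mainly follows water and solid content, with little direct sensitivity to gentle stretch. Damage sufficient to explain the whole change would probably also disturb folding or delay development. Our embryos reach the expected stages, so that is unlikely.

We therefore calculate (6.12/6.00)² = 1.0404 and report an increase of about 4.0% in longitudinal modulus over the 14 hours of culture, assuming constant density and refractive index. We should label it as the high-frequency longitudinal modulus, since the percentage does not carry over to Young's or shear modulus.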